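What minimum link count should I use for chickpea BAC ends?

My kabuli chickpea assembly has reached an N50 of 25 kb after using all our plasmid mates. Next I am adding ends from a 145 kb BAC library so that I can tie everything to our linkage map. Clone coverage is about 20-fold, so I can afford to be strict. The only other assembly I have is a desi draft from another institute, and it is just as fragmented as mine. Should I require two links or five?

Your inserts are nearly six times your scaffold N50. Pairs will mostly leap over adjacent scaffolds, so either threshold can leave you with overlapping chains, each padded with gaps for sequence held in the others.

Use the desi draft first. Two independent, fragmented assemblies mostly break at different points, so theirs can span many of your breaks.

Check it for collinearity against your linkage map, then align it to yours with an identity cutoff suited to single-copy divergence. Chain the hits by dynamic programming into unique anchors, letting them cross small repeat differences. Where your scaffolds follow one another on a desi scaffold, join them, keeping the implied order, orientation and rough distance without importing any desi bases. Only then run the BACs and anchor to the map. Ask for at least two pieces of evidence per join throughout.

This has not been widely validated and could obscure real rearrangements, so plot genetic against physical positions. Also check that the final span is near the genome size implied by your original scaffolds and leftover reads.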